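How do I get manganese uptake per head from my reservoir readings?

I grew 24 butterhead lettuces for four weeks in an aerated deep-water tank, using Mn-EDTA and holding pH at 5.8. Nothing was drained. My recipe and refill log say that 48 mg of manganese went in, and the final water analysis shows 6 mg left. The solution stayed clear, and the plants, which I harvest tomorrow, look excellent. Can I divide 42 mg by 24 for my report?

Reporting 1.75 mg per head could overstate uptake twofold or more, because it credits the plants with everything that left the water. In closed systems, anywhere from none to over half of that manganese is not found in the plants. Large gaps can occur even with chelate, steady pH, clear solution and a healthy crop. Precipitation or microbial oxidation may be responsible, but the cause is unconfirmed.

Use tomorrow's harvest to measure uptake directly.

1. Separate the plants into young leaves, mature leaves and roots, keeping any stem with the mature leaves. Dry, weigh and analyze each fraction for manganese and several other nutrients. Mature leaves can have two to six times the manganese concentration of young ones, so a sample from the heart alone will read low.
2. Multiply each fraction's dry mass in kg by its concentration in mg/kg and add the products. The total for the tank, divided by 24, is your uptake per plant.
3. Have fresh solution analyzed, since the recipe may not match what you mixed. Total the inputs from the starting fill, refills and pH-control additions.
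4. For each element, calculate recovery = (uptake + final solution concentration × final volume) / total input. Repeat this on later crops.

If most elements recover 90 to 110% and manganese falls short, report the difference as unaccounted for. Do not assign it to the roots, which can hold very little even when the gap is large. Analyzing an acid rinse of the tank surfaces might help locate it. If all elements deviate together, check your volumes and drying. If one exceeds 110%, look for an excess in the fresh solution.

If you cannot get tissue analyzed, confirm the inputs and report depletion as an upper bound, currently "at most 1.75 mg per plant." Do not halve it as a correction, because your tank's missing share is unknown.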